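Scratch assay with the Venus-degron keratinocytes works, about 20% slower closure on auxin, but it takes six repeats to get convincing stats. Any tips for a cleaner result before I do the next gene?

Your system sounds fine, and six repeats is normal for a 20% effect. The biggest gain usually comes from uniform gaps, so try silicone culture inserts, or a pin tool if scraping the matrix isn't a concern.

- Seed to equal confluence, and keep calcium and passage range constant.
- Finish degradation before opening the gap.
- Image fixed positions hourly and fit the linear phase of edge advance, which is less noisy than an endpoint.
- Limit proliferation with mitomycin C, around 10 µg/ml for two hours, if the assay runs towards 24 hours.
- Average three or four wells per condition, then analyse treatments paired by day.

Include untagged cells with and without auxin to exclude a drug effect, and keep your line if it matches them uninduced. For the next gene, use a minimal degron with HA unless you need to image the protein, since Venus can weaken a target and shrink the auxin effect. If that gene is subtler, single-cell tracking may be more sensitive.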